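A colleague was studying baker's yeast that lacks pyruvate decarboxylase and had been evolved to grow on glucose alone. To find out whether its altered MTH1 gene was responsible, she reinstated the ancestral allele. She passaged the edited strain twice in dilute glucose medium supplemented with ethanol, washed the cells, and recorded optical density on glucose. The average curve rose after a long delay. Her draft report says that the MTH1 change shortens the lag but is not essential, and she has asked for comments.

A growth curve reports on whichever cells can multiply, even if they began as a tiny minority of the inoculum. Here that minority may have been selected in advance. The edited yeast retains its other adaptations and could be one mutation from handling glucose well again. Ethanol allowed it to grow during the passages, but the glucose could still have favored such suppressors, and washing would not remove them. The conclusion should wait for a repeat, in which the first step matters most.

1. Remove glucose from the preculture. Try glycerol plus ethanol, since glycerol enters metabolism above the block by another route. This choice is unvalidated, so compare it with ethanol alone and the old medium. Use whichever supports both strains, preserves the evolved parent's growth on glucose and gives the least escape.
2. Return to the earliest stock, streak it on glucose-free plates, and verify the whole MTH1 gene. Keep glucose out of future recovery plates and stocks, and passage as little as possible.
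3. Start about eight precultures from separate verified colonies, because wells from a single tube inherit the same suppressors. Grow the evolved parent in the same medium.
4. Wash three times in carbon-free medium and inoculate the glucose assay at OD600 0.01. Include wells of permissive medium to confirm viability.
5. Measure for at least five days, or longer if the parent is slow. Plot cultures individually, since an average can blend flat and escaping cultures into one apparently delayed curve.
6. Sequence all of MTH1 from each edited culture that grows, as a suppressor need not match the original change. Where the gene is unchanged, retest isolates and sequence their genomes.

If the parent grows reliably and the viable edited cultures stay flat, the report should say that the data support necessity. Irregular lags and rates would point to suppressors. Her present conclusion stands only if independent cultures grow uniformly without new mutations.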